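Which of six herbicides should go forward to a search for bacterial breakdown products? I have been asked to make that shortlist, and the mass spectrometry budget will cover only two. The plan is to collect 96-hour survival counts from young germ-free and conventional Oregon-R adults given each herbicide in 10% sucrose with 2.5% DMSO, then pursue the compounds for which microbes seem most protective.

The obvious first move is to rank the herbicides by the survival gap between conventional and germ-free flies. But under these conditions 2.5% DMSO opens such a gap on its own, killing germ-free flies while conventional ones tolerate it. Even an inert compound could look worth pursuing, and we might spend the budget seeking breakdown products that don't exist.

I will build the screen around 0.25% instead, with 100 µL of 400× stock per 40 mL for both groups. Ahead of it, I will follow each group for 96 hours on sucrose with 0%, 0.25% and 2.5% DMSO, using three vials at each level. I need healthy solvent-free flies and one concentration that neither group suffers from, going lower if necessary.

The screen itself will carry vehicle and solvent-free controls for both groups. Within each, I will divide survival on herbicide by survival on vehicle. Mass spectrometry will go to at most two herbicides, those whose ratios most clearly favor the conventional flies.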